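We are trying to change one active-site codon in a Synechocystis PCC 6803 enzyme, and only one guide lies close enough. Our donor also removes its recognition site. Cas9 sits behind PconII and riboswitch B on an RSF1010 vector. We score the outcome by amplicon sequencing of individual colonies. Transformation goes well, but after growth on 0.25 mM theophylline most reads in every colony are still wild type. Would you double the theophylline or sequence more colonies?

I would rebuild the expression cassette first. Mostly wild-type reads fit too little induced Cas9 to convert roughly twenty chromosomes per cell. Good transformation tells you only that leak is tolerable, and neither more sequencing nor more inducer is likely to rescue a PconII design.

Keep riboswitch B for its tightness, but precede it with Ptrc, the Ptrc 5′ untranslated region and the constant region. Copy all three, and leave Cas9 untagged. Add PnrsB driving LVA-tagged MazF for curing on nickel afterward.

Select without inducer, then plate dilutions with and without 0.25 mM theophylline, including a control lacking Cas9 expression. Sequence green colonies after 10–14 days, and restreak mixed ones on inducer.

Since your guide is fixed, let the plates direct any adjustment. If transformants become scarce, try LVA-tagged Cas9. If killing stays slight and the cassette has no escape mutation, try riboswitch E* with Ptrc weakened by the BBa_J23104 −10 box. These options rest on limited evidence, so compare them by surviving fraction times edited fraction.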